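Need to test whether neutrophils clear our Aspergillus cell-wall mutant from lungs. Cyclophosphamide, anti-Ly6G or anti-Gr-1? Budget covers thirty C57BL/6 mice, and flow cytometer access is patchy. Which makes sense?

I'd use anti-Ly6G (1A8), the most selective option. Anti-Gr-1 also depletes inflammatory monocytes, while cyclophosphamide is better for modeling general immunosuppression. It can also cool mice, so it might rescue a heat-sensitive wall mutant for reasons unrelated to neutrophils.

1. Assign six mice each to parent and mutant, with 1A8 or isotype (2A3). Use the remaining six to pilot depletion during infection.
2. Give 200 µg intraperitoneally the day before infection, then daily.
3. Measure lung burden at 48 to 72 hours, preferably by qPCR because CFU undercounts hyphae. Check mice twice daily against humane endpoints.
4. Confirm depletion on stained blood smears and lavage cytospins. If flow is available, gate CD11b-positive, Ly6C-intermediate cells, since 1A8 masks Ly6G.

Depletion can be incomplete in C57BL/6 mice, so add anti-rat kappa antibody (MAR 18.5) if the pilot disappoints. Neutrophils are implicated if depletion narrows the gap between strains.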